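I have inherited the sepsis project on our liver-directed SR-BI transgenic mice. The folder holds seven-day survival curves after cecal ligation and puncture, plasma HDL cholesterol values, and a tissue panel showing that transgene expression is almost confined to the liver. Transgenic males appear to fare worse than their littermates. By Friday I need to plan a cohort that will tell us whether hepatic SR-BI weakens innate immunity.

Mouse adrenals get their stored cholesterol from HDL. A liver overexpressing SR-BI can leave them nearly empty at rest, probably by diverting that supply, and so blunt corticosterone during sepsis. Our clean tissue panel cannot exclude this, and repeating the curves could make a hormone shortage look like an immune defect. Plasma HDL won't tell me what the glands hold either. ELISA and enzymatic values may disagree, so I'll run both on the same samples, with sex-matched controls.

First I need adrenal cryosections at baseline and 24 hours after surgery, from about five mice per group. I'll stain with Oil Red O and calculate droplet area as a percentage of cortical area. Sections may be almost blank, so every batch needs wild-type tissue and a counterstain to outline the cortex.

Next I'll compare septic corticosterone between genotypes, about eight mice each. Even an inadequate response can rise above baseline.

The survival design matters most. Both genotypes get a steroid arm and a vehicle arm. Around 17 mice per arm should reveal a large rescue, though testing an interaction takes more. Immediately after surgery I'll inject 1.6 mg/kg 6α-methylprednisolone plus 40 µg/kg fludrocortisone acetate subcutaneously, in 20 mL/kg saline containing 3% dimethyl sulfoxide, then half doses daily for four more days. An extra arm will show whether glucocorticoid alone suffices.

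I must read each steroid arm against its own genotype's vehicle arm, because harming the littermates would also bring the curves together. Better transgenic survival would suggest an adrenal contribution, while no gain would send me toward other mechanisms. Steroids also suppress inflammation directly, so I want the lipid and hormone data to agree.

The evidence is thin, limited to males with early, antibiotic-treated sepsis. I'll let these checks decide for our line before I write anything about immunity.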